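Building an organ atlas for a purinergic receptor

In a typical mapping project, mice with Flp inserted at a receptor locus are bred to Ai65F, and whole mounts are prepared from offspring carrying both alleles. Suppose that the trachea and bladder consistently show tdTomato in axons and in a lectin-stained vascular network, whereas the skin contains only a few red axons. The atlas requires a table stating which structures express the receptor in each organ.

Copying the fluorescence straight into the table risks both false entries and omissions. Ai65F is driven by its own promoter, and vessels of the trachea, bladder and gut can express it with no recombinase present. Consistency between animals therefore does not tie the signal to the receptor. Enter these vessels provisionally as background, then proceed as follows.

1. Prepare all three organs from mice carrying only the reporter, with equal copy number and identical staining and imaging. Each organ needs its own control. The vascular pattern rests on limited observations and its mechanism is unknown.

2. Judge axons and vessels separately. Omit labeling found in both genotypes, noting that only an independent assay could show expression there. If control vessels are clean, pursue the signal as driver-dependent.

3. Reserve developmental explanations for labeling that requires Flp.

4. Test labeled and unlabeled neurons supplying each organ for transcript or agonist responses. Double-positive cells divided by labeled cells gives predictive value, and double-positive cells divided by assay-positive cells gives sensitivity.

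Sensitivity can be high in one tissue and far below half in another, so the sparse skin labeling cannot yet be read as sparse expression.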